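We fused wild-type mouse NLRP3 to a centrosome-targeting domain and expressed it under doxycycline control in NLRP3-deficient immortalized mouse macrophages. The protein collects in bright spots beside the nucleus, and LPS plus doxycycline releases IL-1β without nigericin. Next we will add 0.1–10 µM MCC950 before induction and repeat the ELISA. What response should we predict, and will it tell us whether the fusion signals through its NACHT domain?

IL-1β appears when NLRP3 leaves its closed conformation and recruits ASC. MCC950 works by holding the NACHT domain closed, but packing NLRP3 onto a scaffold probably loosens that state. An intact binding site and early dosing therefore cannot guarantee inhibition. Since this fusion clusters and signals unprompted, predict roughly 100% of vehicle throughout.

It follows that testing NACHT involvement requires other mechanisms. Alongside MCC950, titrate oridonin (0.5–2.5 µM), RRx-001 (0.1–0.5 µM), CY-09 (1.5–6 µM) and G5 (0.3–1.25 µM). Dose 30 minutes before LPS and doxycycline, harvest about 11 hours later, and calculate 100 × treated/vehicle within each construct.

Verify MCC950 on R258W and on nigericin-stimulated wild type. Interpret only doses that spare a trimerized pyrin domain, which has no NACHT domain, and make a Walker A mutant of the fusion to disable ATP binding. If the other drugs suppress release and the mutant is silent, signaling runs through NACHT despite MCC950 resistance.

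This expectation rests on few engineered fusions, and the loosening is inferred, so let these controls decide.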